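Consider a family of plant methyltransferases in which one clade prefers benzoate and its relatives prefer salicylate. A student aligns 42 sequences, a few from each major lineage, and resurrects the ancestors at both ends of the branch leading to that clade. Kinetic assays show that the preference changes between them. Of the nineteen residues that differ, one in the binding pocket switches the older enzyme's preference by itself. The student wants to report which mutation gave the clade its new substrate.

A quick report could credit a mutation that never occurred on this branch. If the few sampled descendants acquired the pocket residue separately, reconstruction can merge those later gains into one ancient event. The mutant would work just as well, so the assay cannot expose the mistake.

The most useful next step is to add sequences. Collect every usable homolog from genomes and transcriptomes, especially early-branching members within each lineage, and include close outgroups. Infer the tree and both ancestors again, and relist their differences.

For each candidate, inspect its posterior probabilities at both nodes and count its origins. A residue missing from early branches but present in separate nested clades suggests convergence. Subsample to see whether its placement settles as sequences are added, since no safe number is known. Where a replacement needs several nucleotide changes, look for intermediates.

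Then assay the revised candidates, singly and combined, in the revised older ancestor, and repeat the best in another reconstruction. Name a likely cause only if placement and effect both hold. Meanwhile, report sufficiency, with timing dependent on sampling.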